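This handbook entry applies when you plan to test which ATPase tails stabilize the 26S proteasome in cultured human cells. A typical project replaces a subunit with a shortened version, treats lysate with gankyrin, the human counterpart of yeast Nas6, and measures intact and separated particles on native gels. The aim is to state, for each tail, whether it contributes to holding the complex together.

Most people would begin by removing just the terminal residue, but an unchanged gel would leave the rest of the motif untested.

1. Delete the entire three-residue HbYX motif by default. In budding yeast, a one-residue deletion can miss an Rpt2 contribution that the full deletion exposes. In human cells this is a risk, and it need not involve the same tail.
2. Check viability and untreated 26S levels first, because you need intact complexes to challenge. Hold a milder or conditional allele in reserve.
3. Titrate gankyrin against wild type and, if available, a known sensitive mutant. The human protein may not expose defects as Nas6 does.
4. Immunoblot the gels, because peptidase activity alone can understate assembly.
5. Keep an existing one-residue mutant if it gives a clear defect or if that residue is your subject, since it then answers the question.
6. If the full deletion also shows nothing, withhold the word "dispensable" and measure particle affinity or core gate opening next.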